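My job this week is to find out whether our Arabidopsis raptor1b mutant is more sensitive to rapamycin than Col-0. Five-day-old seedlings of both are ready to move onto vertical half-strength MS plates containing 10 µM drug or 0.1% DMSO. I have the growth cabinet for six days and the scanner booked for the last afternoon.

Most people would compare total growth on day six. But rapamycin can stop inhibiting within two days, perhaps by precipitating, and the later growth would dilute any difference between my genotypes. I will therefore mark the tips at transfer and daily, then divide each day's mean treated increment by that genotype's mean DMSO increment for the same day. Evidence for this fading is slim, so my ratios must decide. If they rise towards 1, I will compare both genotypes over one shared period before recovery, probably the first 48 hours.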